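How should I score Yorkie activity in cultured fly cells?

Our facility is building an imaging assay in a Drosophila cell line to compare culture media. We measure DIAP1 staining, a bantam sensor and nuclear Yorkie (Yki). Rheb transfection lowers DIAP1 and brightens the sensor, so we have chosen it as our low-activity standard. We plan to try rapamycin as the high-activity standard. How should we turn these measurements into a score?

Best answer: The usual approach is to scale each marker between the standards and average the results, but neither of your standards has a known Yki activity. Rheb hyperactivates TOR, which in wing discs lowers DIAP1 protein and bantam activity without detectably inhibiting Yki. Both oppose apoptosis, so averaging them could simply give you a precise measure of a death-promoting response. Rapamycin inhibits TOR, and in the wing pouch low TOR makes Yki more nuclear and less phosphorylated while its binding and output decline.

The evidence is narrow, and the nuclear effect is not shared by all disc tissues, so check your own line as follows.

1. Build the score on transcription. Use a minimal Yki-responsive diap1 enhancer reporter plus transcripts such as ex and fj, if your cells express them. Keep only readouts that fall after Yki knockdown, and make that knockdown your low standard. Warts knockdown is a sensible high standard.
2. Run Rheb and rapamycin as unknowns. If Rheb lowers DIAP1 protein while the reporters stay level, the effect probably bypasses Yki. Treat your media likewise, since nutrients affect TOR.
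3. Keep nuclear signal and S168 phosphorylation out of the score, and interpret them alongside transcription.
4. Settle disagreements with Yki chromatin immunoprecipitation, including IgG, an unrelated locus and Yki-knockdown cells. Normal discs give only about two- to threefold enrichment at diap1, so pilot how many cells you need. Grow the cultures before inhibiting TOR. The 8–10 hours used for discs is a starting point.
5. Stain Rheb cultures for active caspase. To see whether death masks growth, restore DIAP1 or bantam at levels that do not increase growth alone.

Call a condition low in Yki activity when its transcriptional readouts fall, preferably with lower occupancy and steady unrelated genes. Your present data establish only lower DIAP1 and lower bantam activity.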